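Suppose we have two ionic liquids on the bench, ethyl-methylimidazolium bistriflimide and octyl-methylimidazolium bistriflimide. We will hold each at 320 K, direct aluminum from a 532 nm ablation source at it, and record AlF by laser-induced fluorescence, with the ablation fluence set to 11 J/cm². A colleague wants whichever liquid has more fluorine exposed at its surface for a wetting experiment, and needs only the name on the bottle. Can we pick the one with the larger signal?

The signal arises when aluminum takes fluorine from an anion and the resulting AlF escapes into our probe beam. Its size therefore depends on the anion's chemistry as well as on how much fluorine is within reach.

That causes trouble when you change anions. Triflate gives 10–15 times less AlF than bistriflimide, even though their fluorinated groups are similarly exposed in simulations. It also causes trouble when you want a numerical exposure ratio. Lengthen the chain from ethyl to octyl, and the bistriflimide signal drops by roughly a third while simulated exposure drops by roughly three quarters. For those jobs, you would measure each anion's response and confirm any exposure figure independently.

Now look at what our colleague wants. Both bottles contain bistriflimide, and the question is only which comes first. AlF yield, simulation and low-energy ion scattering all put ethyl above octyl. The size of the gap has no bearing on the choice.

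So alternate the liquids at fixed settings, subtract the background and integrate the signals. Hand over the brighter one, which you should expect to be the ethyl salt.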